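An azide dye is meant to attach to an alkyne when copper is supplied. At millimolar concentration, however, an azidocoumarin can react directly with an unusually reactive protein cysteine. The mass spectrum then shows a modified protein that the supposedly idle reagent made.

Plant extraction is meant simply to release metabolites. Without buffer, mild acidity turns the precursor arogenate into phenylalanine, so arogenate-rich leaves seem to hold more phenylalanine than they do. Both procedures manufacture some of what they report.

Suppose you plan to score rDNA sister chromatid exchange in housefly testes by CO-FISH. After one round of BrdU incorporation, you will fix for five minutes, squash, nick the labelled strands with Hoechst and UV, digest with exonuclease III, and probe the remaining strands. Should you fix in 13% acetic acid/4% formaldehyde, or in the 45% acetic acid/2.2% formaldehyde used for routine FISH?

Look for a chemically active step ahead of the measurement, since its side reactions can produce something that the detector accepts as genuine.

| Case | Treatment | Unintended product |
|---|---|---|
| Protein | Azide dye | Cysteine adduct |
| Leaf | Unbuffered extraction | Extra phenylalanine |
| Testis | Acid fixation, then digestion | Extra single-stranded DNA |

Acid probably introduces breaks that admit exonuclease to either strand. Signal on the wrong sister could then imitate or hide exchanges.

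In Drosophila testes, even brief fixation in 45% acid can give BrdU-independent signal. In houseflies, this is a suspicion to test. Whereas a leaf extract can be kept alkaline, these squashes use acid for spreading, so reduce it. Start with 13% acetic acid/4% formaldehyde for 4–5 minutes, and process testes without BrdU alongside. If they hybridize, test lower acid concentrations, aiming for a blank control with readable spreads.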